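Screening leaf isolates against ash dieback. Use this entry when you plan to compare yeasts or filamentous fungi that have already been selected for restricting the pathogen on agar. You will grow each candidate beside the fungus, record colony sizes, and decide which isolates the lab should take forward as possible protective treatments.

Keep the plates after measuring them. Moderate inhibition does not tell you whether the pathogen can grow again, and size rankings overlook most yeasts that prevent it from doing so.

1. **Pair each candidate with at least two pathogen strains, on three plates each.** Yeasts that eliminate regrowth of one strain leave another largely viable.
2. **Include the pathogen alone and with a non-antagonistic isolate.** A harmless neighbor lowers growth by roughly 15–30%, which is the level to beat. For filamentous candidates, add a pathogen self-pairing, as this alone cuts growth almost in half.
3. **Measure while controls are still short of the rim.** Later readings understate the difference. Use diameters with yeasts. With filamentous neighbors, average three radii, one facing the neighbor and one 45° to either side. Calculate 100 × (C − T)/C, where C is size alone and T is size when paired.
4. **Replate an equal plug of remaining pathogen from every dish.** This exposes differences that size conceals. After two weeks, record regrowth as a percentage of the untreated control, and note whether the antagonist has grown out.
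5. **Confirm zeros with washed, antagonist-free mycelium or a viability stain of identifiable pathogen hyphae.** A sizeable colony that fails to restart has most likely been lysed after expanding, although suppression by transferred cells or inhibitors could give the same appearance. This check separates the two.
6. **Compare the readouts.** Inhibition above baseline is enough for ranking when confirmed killing follows it or all plugs recover normally. Near-total inhibition by fast-growing Cladosporium, for instance, goes with little or no regrowth.
7. **Check identity and safety before plant work.** Some apparent killers come from groups that cause plant disease.
8. **When the readouts diverge, compare both kinds on plants.** If killing predicts protection, try favoring isolates that abolish regrowth of one strain and inhibit the rest. Until then, advance killers and reversible inhibitors together.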